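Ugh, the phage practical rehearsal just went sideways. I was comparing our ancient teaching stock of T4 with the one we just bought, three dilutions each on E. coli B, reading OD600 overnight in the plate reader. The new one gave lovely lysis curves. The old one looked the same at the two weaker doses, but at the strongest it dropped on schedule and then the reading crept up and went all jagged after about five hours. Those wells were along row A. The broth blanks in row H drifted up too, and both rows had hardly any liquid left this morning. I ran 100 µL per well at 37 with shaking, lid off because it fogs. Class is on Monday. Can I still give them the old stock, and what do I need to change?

Yes, give them the old stock. It lysed on schedule, and the drifting blanks and dry outer rows point to evaporation. Resistant bacteria can regrow, but wouldn't explain those.

- Keep the lid on, prewarm it, and set the reader's top heating 1 to 2°C warmer if possible. Otherwise, use a clear breathable seal, or coat the lid with 0.05% Triton X-100 in 20% ethanol and dry it.
- Use 200 µL in the inner 60 wells, including blanks and bacteria-only controls, and fill the perimeter with water.
- Stop once the weakest dose has lysed.

Before Monday, rerun both stocks' strongest dose in inner wells. Any smooth late rise with flat blanks is probably resistant E. coli, which makes a good discussion point.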